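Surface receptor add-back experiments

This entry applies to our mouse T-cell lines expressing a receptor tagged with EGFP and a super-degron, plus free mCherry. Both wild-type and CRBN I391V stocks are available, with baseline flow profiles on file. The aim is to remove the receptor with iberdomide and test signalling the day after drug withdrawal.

1. Confirm that your receptor degrades. Some membrane targets, such as PD-1, need the humanizing I391V substitution.
2. Test 1, 3, 10 and 30 nM for 6 h, and do not default to 1 μM. For tagged EGFP with wild-type CRBN, 10 nM works nearly as fast and allows about 70% recovery from 3 h through 24 h. After 0.1–1 μM, recovery begins and then reverses.
3. Extend the series downward for I391V cells, which can be 10–100 times more sensitive.
4. Wash out every dose, since receptor kinetics may differ from EGFP's. Keep washed vehicle and continuously dosed wells to define the normal and depleted levels.
5. Read before dosing and 0, 3, 6 and 24 h after washing. The 6 h reading exposes a temporary rebound.
6. Report (EGFP − background)/mCherry as a fraction of vehicle, using geometric means in the mCherry-positive gate, to correct for expression differences.
7. Select the lowest effective dose that sustains its 3 h recovery. If recovery fades, cut the dose first, because a second wash is unlikely to rescue it.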